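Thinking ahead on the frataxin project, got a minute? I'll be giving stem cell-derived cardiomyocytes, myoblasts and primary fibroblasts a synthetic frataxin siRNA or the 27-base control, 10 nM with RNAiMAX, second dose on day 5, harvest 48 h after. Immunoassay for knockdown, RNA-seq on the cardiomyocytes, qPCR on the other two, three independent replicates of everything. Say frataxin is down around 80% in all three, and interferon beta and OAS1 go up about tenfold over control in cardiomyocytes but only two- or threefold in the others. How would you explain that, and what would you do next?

My first question is whether the cells are sensing the siRNA itself. Routine transfection assumes cells that tolerate short duplexes, as many established lines do, while primary and differentiated cells can retain stronger RNA sensing. However, the increase is measured over a control given the same lipid and dose, and a 27-base duplex should be at least as visible to length-dependent sensors as a conventional siRNA. The frataxin duplex would need its own stimulatory sequence or chemistry. Sequence-dependent sensing mainly involves TLR7 and TLR8, which are scarce in these cells, so at 10 nM I consider this the less likely explanation.

Frataxin loss, meanwhile, impairs iron-sulfur cluster assembly and stresses mitochondria, and a week allows damage to develop. Cardiomyocytes are rich in mitochondria and depend heavily on them, so equal knockdown could readily produce a larger response. Differences in baseline expression or sensing capacity could also contribute to the fold changes.

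My leading explanation is that mitochondrial DNA escapes into the cytosol and activates cGAS-STING, inducing interferon beta and then OAS1, most strongly in cardiomyocytes. I would first confirm the effect with a second, chemistry-matched frataxin siRNA or resistant frataxin rescue, including mock-transfected cells. I would then measure mitochondrial DNA by qPCR in cytosolic fractions free of intact mitochondria, blot for phosphorylated TBK1 and IRF3, and inhibit or deplete cGAS or STING. Losing the response while frataxin stays low would support this route. Dependence on MAVS would instead point to RNA, either mitochondrial or transfected, which the rescue would distinguish.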